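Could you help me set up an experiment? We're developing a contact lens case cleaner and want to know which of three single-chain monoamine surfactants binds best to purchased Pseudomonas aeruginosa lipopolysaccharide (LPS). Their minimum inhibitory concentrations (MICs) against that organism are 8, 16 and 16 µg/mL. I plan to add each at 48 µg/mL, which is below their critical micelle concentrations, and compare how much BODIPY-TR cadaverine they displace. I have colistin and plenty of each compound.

Find each surfactant's readable range before choosing a comparison dose. With some singly charged amphiphiles and E. coli LPS, fluorescence rises to about the MIC and then falls, even below the critical micelle concentration. Nobody has established whether that carries over to your monoamines and LPS, but 48 µg/mL is three to six times your MICs, so it is worth checking. Unequal losses of signal could put your best binder last.

1. Make twofold dilutions spanning one eighth to four times each MIC. That means 1 to 32 µg/mL for the first compound and 2 to 64 µg/mL for the other two.
2. Prepare solutions of LPS (20 µg/mL) and probe (4 µg/mL) in phosphate-buffered saline with 1 mM EDTA, and mix them into 50 mM Tris, pH 7.4. Make a matching mixture that lacks LPS.
3. Stir both at 37 °C for 2 hours. Add the dilution series to portions of each, and stir for 30 minutes more.
4. Read with excitation at 580 nm and emission at 620 nm. Include LPS plus probe alone (F0) and with 60 µg/mL colistin (Fref).
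5. Express each LPS-containing sample, F, as 100 × (F − F0)/(Fref − F0), and plot the LPS-free readings alongside. Colistin provides the scale but tells you nothing about which surfactant doses are readable.
6. Judge each compound separately. If its curve rises or plateaus and the LPS-free signal is flat, keep the whole range. If it falls only when LPS is present, stay below the peak. If it falls without LPS too, go lower or switch to another binding assay.

Show any falling points in your report, but leave them out of fits and don't call a peak saturation. Then convert the doses to molar units and choose your surfactant at a matched concentration where all three curves are still rising.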